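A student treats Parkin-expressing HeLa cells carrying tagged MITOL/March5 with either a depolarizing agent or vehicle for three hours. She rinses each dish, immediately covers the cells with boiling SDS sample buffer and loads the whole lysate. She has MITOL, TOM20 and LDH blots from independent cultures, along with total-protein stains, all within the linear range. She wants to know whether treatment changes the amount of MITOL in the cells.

Question 1. When can sample preparation make a MITOL blot misleading about location?

Answer. During detergent-free fractionation, a sizable portion can leave mitochondria and enter the cytosolic fraction, despite its four transmembrane segments. Continued p97/VCP activity is a possible cause. Lysis buffer containing the p97 inhibitor NMS-873, combined with stepwise centrifugation, yields workable fractions, although the inhibitor's individual role is not established.

Question 2. Does this student need those precautions?

Answer. She does not. Boiling SDS denatures p97 along with other enzymes as the cells break, and she never separates membranes from cytosol. MITOL reaches the same lane wherever it was in the cell. An inhibitor and extra spins would add nothing to her measurement.

Question 3. How should she analyze the blots?

Answer. She should use ordinary densitometry. She subtracts background, divides each MITOL band by its lane's total-protein signal, and divides each treated value by its matched control. She then reports those ratios and their spread across cultures. TOM20 is a poor loading control here because Parkin can promote its degradation. Her result describes total MITOL abundance.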